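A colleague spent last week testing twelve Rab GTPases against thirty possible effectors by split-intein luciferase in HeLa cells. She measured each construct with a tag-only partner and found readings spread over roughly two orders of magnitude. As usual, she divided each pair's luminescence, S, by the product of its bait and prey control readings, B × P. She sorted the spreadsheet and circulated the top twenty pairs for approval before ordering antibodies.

The order should wait, because this ranking assumes that background is proportional to B × P. It can grow much more slowly. If a tenfold larger product brings only fivefold more background, division halves the score with each such step, pushing well-expressed effectors down the list.

She needs to measure that slope. I recommend repeating the screen, with its tag-only controls and some established interactions, and including several dozen presumed non-binders across the whole range of B × P. Rabs often share effectors, so these should include partners from outside membrane trafficking.

She should regress log S on log(B × P) for the non-binders only, since real effectors would pull the line upward. With intercept α and slope β, every pair then receives **score = log S − α − β·log(B × P)**. The non-binders' 95th percentile gives a cutoff with roughly 95% specificity, which she should confirm on negatives kept out of the regression.

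If β proves close to one, her original ordering was reasonable. Otherwise, the new scores should decide which antibodies she buys.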